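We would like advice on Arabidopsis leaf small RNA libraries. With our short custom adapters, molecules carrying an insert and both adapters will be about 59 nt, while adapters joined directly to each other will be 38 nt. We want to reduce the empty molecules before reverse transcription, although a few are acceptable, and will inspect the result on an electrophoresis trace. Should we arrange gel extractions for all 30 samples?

Try beads with a controlled amount of isopropanol first. An unmodified SPRI cleanup won't distinguish your two species, but at 7.5% PEG the longer one binds at a lower alcohol concentration. Comparable DNA strands are half recovered at about 39% and 48%, and you want to sit between those values.

Bring each sample to 50 µl, then add 87 µl of beads suspended in 20% PEG and 95 µl of pure isopropanol to reach 41%. Remove the dimer-rich supernatant on a magnet, wash and elute. Less isopropanol removes more dimer but also costs you library.

Is this certain to work for your samples? No. Bead selection does work in small RNA library preparation, but the percentages describe single-stranded DNA in water, and the corresponding RNA recoveries haven't been pinned down. Check a dimer-only control and an insert-bearing control in your reaction buffer with your beads at 38%, 41% and 44%, measuring the fraction recovered by fluorometry. If a setting keeps enough library with tolerable dimer, use it for all 30. Otherwise, run the gels.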